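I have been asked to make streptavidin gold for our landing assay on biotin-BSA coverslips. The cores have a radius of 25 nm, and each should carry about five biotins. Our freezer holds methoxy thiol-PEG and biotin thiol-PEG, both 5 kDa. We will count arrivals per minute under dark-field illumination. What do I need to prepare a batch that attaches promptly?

Ordinarily I would mix those two PEGs, add a hundred streptavidins per biotin and trust the affinity, but that yields barely active particles. They land over tenfold more slowly than gold with shorter background chains. The likely explanation is that the surrounding brush hides the biotin from incoming protein.

So I need to buy 3 kDa methoxy thiol-PEG. I will combine 1575 moles of it per mole of our 5 kDa biotin reagent, coat the cores and wash them. With that coating, 17–170 nM streptavidin suffices for about 1.7 nM total biotin. I will choose 170 nM, which performs almost as well as micromolar loading, and feed the gold slowly into stirred protein to avoid bridging particles.

After removing free protein, I will count landings at a known particle concentration and subtract those on a blocked coverslip. Light scattering cannot replace this, because a sluggish batch sizes just like a good one.

Should the order be delayed, I will use the freezer stocks with 1.7 μM streptavidin, which brings back most of the activity.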